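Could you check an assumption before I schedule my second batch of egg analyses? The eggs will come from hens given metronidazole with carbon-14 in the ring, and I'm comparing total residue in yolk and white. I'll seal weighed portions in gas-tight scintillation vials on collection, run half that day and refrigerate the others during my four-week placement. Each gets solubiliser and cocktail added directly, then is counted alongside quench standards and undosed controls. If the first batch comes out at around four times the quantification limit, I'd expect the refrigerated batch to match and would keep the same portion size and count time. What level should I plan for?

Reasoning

What could change in four weeks? Carbon-14 has a half-life of about 5,700 years, so decay is negligible. Metronidazole and its metabolites might break down or bind to egg protein. Would that matter? It would for an assay of extractable parent drug. But you are counting total label in a solubilised portion, and the carbon counts whatever molecule holds it.

Could the label leave? The vials are gas-tight, though you must open them to add reagents. A real loss would need much of the ring carbon to become carbon dioxide or something similarly volatile. I think that is unlikely in refrigerated egg. Water loss cannot distort the result either, because the portions are weighed on collection.

Does the vial do anything besides hold the sample? Its wall could adsorb some residue. But the solubiliser and cocktail go into that same vial, so nothing is left behind in a transfer. The drug is also small and fairly polar, so I expect little to disappear into a wall or cap liner.

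What about the solubiliser? It is usually strongly alkaline, and can cause chemiluminescence with cocktail. It may also degrade the drug. Both batches get the same treatment, though, and the undosed controls should reveal any extra background. Yolk pigment quenches counts, and ageing might alter the colour a little. Your quench standards address that, and a modest efficiency change would not use up a fourfold margin.

I find no convincing route to a lower total. I'd plan for about four times the quantification limit again, within ordinary sampling and counting scatter, and I'm fairly confident of that for both yolk and white wherever the first batch reaches that level. Keep the same portion size and count time.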